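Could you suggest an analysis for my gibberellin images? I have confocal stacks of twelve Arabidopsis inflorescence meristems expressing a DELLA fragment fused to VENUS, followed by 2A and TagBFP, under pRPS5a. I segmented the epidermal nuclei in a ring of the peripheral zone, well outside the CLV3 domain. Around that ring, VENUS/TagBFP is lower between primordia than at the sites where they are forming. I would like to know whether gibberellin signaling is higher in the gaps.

The usual approach reads a low VENUS/TagBFP ratio as strong signaling, and its flaw is that the ratio can fall without any hormone-driven degradation. With this promoter and fluorophore pair, that happens at the meristem center, even when the construct has no degron. Comparing stem cells with the periphery therefore requires a baseline from a nondegradable line.

Your nuclei all lie well outside the center, where that baseline is nearly even, so you can read the ratios directly.

1. Subtract background, discard saturated nuclei, and calculate R = VENUS/TagBFP for each remaining nucleus.
2. Assign nuclei to gaps or primordium sites from morphology and phyllotactic position, without looking at R.
3. For each plant, divide the median R in the gaps by the median at primordium sites.
4. Average the twelve quotients and bootstrap plants for a confidence interval.

Provided your sensor responds to applied gibberellin, an interval below one supports higher signaling between primordia. For the figure, plot C − R, using one constant C that exceeds every ratio. No spatial correction is needed.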